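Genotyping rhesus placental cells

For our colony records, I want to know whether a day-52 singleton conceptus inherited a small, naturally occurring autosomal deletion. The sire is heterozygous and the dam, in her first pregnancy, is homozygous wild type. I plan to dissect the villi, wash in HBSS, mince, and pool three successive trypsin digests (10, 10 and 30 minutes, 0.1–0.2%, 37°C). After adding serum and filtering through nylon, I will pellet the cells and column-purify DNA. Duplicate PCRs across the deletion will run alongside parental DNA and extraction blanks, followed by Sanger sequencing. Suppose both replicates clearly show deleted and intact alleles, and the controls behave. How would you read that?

Whose DNA ends up in the pellet is the first thing I need to work out. Trypsin releases cells from any attached decidua as well as from villi, washing leaves some maternal blood, and nylon filtration does not separate mother from conceptus. I therefore assume the preparation is mixed, and that some of the intact allele is maternal. But the dam has no deletion to contribute, so her cells cannot explain the deleted product. Nor could they plausibly be disguising a homozygous deletion, since the conceptus should inherit an intact copy from her anyway.

The reagents are biological materials too. Serum and animal-derived trypsin can carry traces of foreign DNA, and conserved primers might amplify a product of a different length. However, pelleting leaves most free DNA behind, rhesus template should vastly outnumber the remainder, and sequencing would distinguish a bovine or porcine product from the sire's allele. Prolonged digestion can damage cells and lower yield, but it would not create his exact deletion junction. A PCR artefact should also appear with the dam's DNA, while clean blanks argue against carryover.

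Could the paternal allele have arrived without belonging to this conceptus? Sperm from mating should not persist in washed villi in meaningful amounts after 52 days. Cells retained from earlier offspring are excluded by this being a first pregnancy. An unnoticed lost twin is conceivable, but twinning is rare in rhesus macaques and nothing here suggests it. Confined placental mosaicism is also a poor explanation, because the placenta would have to recreate the very deletion the sire carries, or the embryo would have to lose it through a rare event.

I would go ahead as planned and record the conceptus as heterozygous for the paternally inherited deletion. With the sequenced junction matching the sire's, I am very confident that the risk of a wrong call is small.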